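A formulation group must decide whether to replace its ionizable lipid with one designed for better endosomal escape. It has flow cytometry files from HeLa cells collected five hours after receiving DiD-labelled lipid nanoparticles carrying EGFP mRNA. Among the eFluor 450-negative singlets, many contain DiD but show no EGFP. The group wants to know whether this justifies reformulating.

Within hours, lipid nanoparticles can leave some cells damaged, with low forward scatter, almost normal uptake and hardly any expression.

**Why doesn't the viability gate settle this?** eFluor 450 can miss about half of them, though that evidence covers only HeLa cells at one dilution.

**What should the group check?** It should back-gate DiD-positive, EGFP-negative cells onto scatter and stain unfixed, treated cells with propidium iodide and Annexin V, which catch essentially all the damaged population.

**When is escape worth pursuing?** Pursue it if non-expressers remain in the main, stain-negative population. Stained, low-scatter cells count as toxicity.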